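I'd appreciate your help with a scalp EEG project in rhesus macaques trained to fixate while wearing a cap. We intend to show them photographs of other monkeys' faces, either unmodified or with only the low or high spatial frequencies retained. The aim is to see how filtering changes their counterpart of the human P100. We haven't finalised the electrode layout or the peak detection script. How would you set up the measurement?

Build it so that you can see the sign of each condition's response before any script picks a maximum. In adult humans, with an average reference, small, central high-pass faces can give a negative peak at O1, O2 and Oz when the P100 is expected. Human results differ between labs, and the effect may not transfer to macaques, so treat it as something to check in your animals.

1. Cover both occipital and lateral posterior scalp. In people, I would plan to measure every condition at PO7 and PO8. Include your nearest equivalents as first candidates, along with counterparts of O1, O2 and Oz, and document your reference.

2. Plot the three image types separately at all five positions, continuing through the following negative wave, which in humans would be the N170. Give this step the most care. Averaging image types together can bury a reversed response, and a peak detector will still return a number from a trough.

3. Look for a clear positive peak ahead of that later negativity, without presuming where the high-pass response will rank. Human labs disagree on whether it comes sooner or later and whether it is bigger or smaller.

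4. Define one window containing every condition's peak. The human starting range is 60 to 140 ms, but fit yours to the monkeys' waveforms. Whenever a peak reaches either end, widen the window for all conditions.

5. Use the same sites for all image types. If every type is clearly positive occipitally, those channels are fine. If one has no positive peak at either set of sites, report that and leave its maximum out of the P100 comparison.

If the high-pass response is negative occipitally and positive laterally, don't just remove the midline channel or average across the region, since opposite voltages would still cancel. Measure all three conditions at the lateral pair.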